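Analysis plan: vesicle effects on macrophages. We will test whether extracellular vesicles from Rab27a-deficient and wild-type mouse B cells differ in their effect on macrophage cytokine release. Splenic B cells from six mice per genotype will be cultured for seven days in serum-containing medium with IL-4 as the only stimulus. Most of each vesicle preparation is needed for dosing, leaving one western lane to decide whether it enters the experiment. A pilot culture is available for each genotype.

The inclusion marker will be CD9, and fixing this choice in advance matters more than any other step. Vesicles from seven-day IL-4-only cultures blot reliably for CD9 but not for CD81 or CD63. Strong CD81 is associated with lipopolysaccharide stimulation, and strong CD63 with lipopolysaccharide plus IL-4. Requiring either could exclude usable preparations from both genotypes, or make a blank mutant lane look like a secretion defect. CD81 on the cell surface does not establish that it will be detectable in vesicles.

1. Medium will be cleared at 250 × g for 5 minutes, 2,000 × g for 15 minutes and 10,000 × g for 30 minutes. Vesicles will be pelleted at 118,000 × g for 70 minutes.
2. Cell-free medium will undergo the same processing, because serum can contribute CD9.
3. The anti-mouse CD9 antibody will be tested on both pilots. The expected pattern rests on limited qualitative evidence and may not extend to the mutant, so the pilots will also be probed for CD81 and CD63. If less than 10 µg can be spared per preparation, the pilots will establish the minimum detectable load.
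4. About 10 µg of vesicle protein will be run in non-reducing SDS buffer beside cell lysate and the medium control. Loading will be checked by Ponceau staining.
5. Membranes will be cut near 50 kDa. The lower portion will be probed for CD9 at 22–27 kDa, and the upper for the debris marker calnexin at about 90 kDa.
6. Inclusion will require clear CD9 above the medium control and no detectable calnexin, with a calnexin-positive lysate. Where CD9 is missing, a known positive will be checked before exclusion. Undetected CD81 or CD63 will never justify exclusion.

Accepted preparations will be applied to macrophages at equal protein doses, with each donor mouse treated as one replicate. Exclusions will be reported by genotype. Passing the blot will not be taken as evidence of biological activity.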